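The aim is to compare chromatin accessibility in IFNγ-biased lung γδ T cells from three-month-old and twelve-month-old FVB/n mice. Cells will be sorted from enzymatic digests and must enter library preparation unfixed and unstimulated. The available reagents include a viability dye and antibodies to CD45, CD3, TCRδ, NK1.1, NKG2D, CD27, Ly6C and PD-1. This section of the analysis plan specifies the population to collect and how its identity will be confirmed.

The target population will be CD27⁺ γδ T cells, with no requirement for NK1.1. The subset that NK1.1 prefers depends on genetic background. It is the CD27⁺, IFNγ-biased subset in C57BL/6J, but the CD27⁻, IL-17-biased subset in FVB/n. Libraries made from NK1.1⁺ cells here would probably be dominated by Vγ6⁺ chromatin. A double-positive gate would reduce an already small input and could increase the share of Vγ6⁺ contaminants. NKG2D is also unsuitable, as it favors CD27⁻ cells on either background.

**Preliminary staining.** Because the reversal has a narrow evidence base, each candidate marker will first be displayed against CD27 at both ages, with C57BL/6J lung as a reference.

**Pooling.** Planning will assume about 5,000 recovered γδ cells per lung, fewer than half of them CD27⁺. Pool sizes will be adjusted to preliminary yields, and each independent pool will count as one replicate.

**Collection.** Sequential gates will select lymphocytes, singlets, viable CD45⁺ events and CD3⁺ TCRδ⁺ cells. A fluorescence-minus-one sample will define CD27 positivity. The negative fraction will be retained as an IL-17-biased reference.

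**Identity.** Reanalysis must show that CD3-bright, PD-1-high events, which are likely Vγ6⁺ cells, are rare in the target fraction. Separate aliquots of selected and excluded cells will undergo intracellular IFNγ and IL-17A staining after three hours in PMA, ionomycin and brefeldin A.

**Refinement.** Ly6C may be evaluated as a further gate, given that Ly6c2 expression accompanies Ifng and Tbx21 among CD27⁺ cells. It will be adopted for both ages only if the cytokine assay shows enough improvement in purity to offset the reduced yield.

**Interpretation.** Age comparisons will refer to an enriched population that omits some Ifng-expressing CD27⁻ cells. No claim will be made about whether NK1.1⁺ or NK1.1⁻ cells inside the CD27⁺ gate secrete more IFNγ, as this remains unresolved in FVB/n.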